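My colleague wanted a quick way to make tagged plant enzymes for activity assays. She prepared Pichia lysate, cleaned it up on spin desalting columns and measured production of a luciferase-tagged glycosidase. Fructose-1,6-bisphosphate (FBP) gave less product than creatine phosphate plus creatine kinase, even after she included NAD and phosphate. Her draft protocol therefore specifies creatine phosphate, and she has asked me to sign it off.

She should remake the lysate, leave part of it neither gel-filtered nor dialysed, and compare the fuels again. Her columns probably took away small molecules on which glycolysis depends. That would hold back FBP while leaving the kinase system able to regenerate ATP. With crude Pichia lysate, the loser can become the winner by something like a factor of two. This is not firmly established, so she needs to see it with her own protein.

Her supplements do not close the question. Exactly what is lost is unknown, and NAD and phosphate do not appear to make up for it. Nor should she carry them into the crude reactions untested, because NAD may cost her yield there.

I would ask for four conditions, pairing crude and desalted portions with each fuel at 20 mM. All should use 35% lysate and the same construct, with matching template-free controls. She should then vary each fuel together with magnesium, potassium, buffer and nucleotides, and confirm the best recipes in new lysates. A tie or better justifies crude lysate with FBP. If her activity assays turn out to require desalted material, creatine phosphate should stay.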